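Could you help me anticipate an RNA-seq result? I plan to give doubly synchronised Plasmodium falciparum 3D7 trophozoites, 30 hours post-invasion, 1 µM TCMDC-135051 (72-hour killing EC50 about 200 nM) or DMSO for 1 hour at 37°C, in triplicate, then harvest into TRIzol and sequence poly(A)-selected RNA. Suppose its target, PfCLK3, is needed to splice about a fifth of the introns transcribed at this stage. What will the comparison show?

Expect increased intron retention in the treated parasites, concentrated in the PfCLK3-dependent fifth of introns, with most other introns splicing normally. Affected genes should show more intronic and exon–intron boundary reads and a smaller proportion of correctly spliced junction reads. Some will also change in abundance.

Five times the killing EC50 might suggest that you would be sequencing dying cells, but that value describes 72 hours of exposure. For death to dominate, the parasites would have to deteriorate broadly within 60 minutes, which is unlikely from a partial splicing block while existing mRNAs and proteins remain. Even parasites committed to die later should still be intact at harvest, and an hour allows little developmental drift from the DMSO controls.

Splicing normally takes minutes, so an hour is enough for unspliced RNA to accumulate, and intron-retaining transcripts can still be polyadenylated and captured. Mature mRNA made before treatment will dilute the effect, so retention will be partial and clearest in actively transcribed genes with fast turnover.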